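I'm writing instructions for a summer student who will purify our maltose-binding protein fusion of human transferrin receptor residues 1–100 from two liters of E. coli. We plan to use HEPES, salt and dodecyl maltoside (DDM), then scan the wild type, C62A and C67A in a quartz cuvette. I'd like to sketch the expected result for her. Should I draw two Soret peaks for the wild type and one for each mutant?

That sketch fits protein solubilized in 1% Triton X-100 and kept in 0.1%. The wild type then has the two-thiolate peaks near 370 and 450 nm, and both mutants peak near 385 nm. With 2% DDM followed by 0.2%, the wild type itself peaks near 385 nm, with just a shoulder near 455 nm. Most of its heme probably stays bound but gives up one cysteine. Your student could easily conclude that there is no two-thiolate site.

Have her begin with wild-type membranes, taking half through each of those recipes on the same day. Give her fresh Triton that has been kept at 4 °C away from light, as peroxides distort heme spectra. Leave out imidazole, which can abolish the split in either detergent, and have her blank against each final buffer.

Draw both wild-type curves, labeled as purified protein, since neither establishes what happens in a native membrane. Once she confirms on a repeat that only the Triton recipe gives two peaks, have her prepare all three proteins together at those same Triton concentrations and include both wild-type scans in her report.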